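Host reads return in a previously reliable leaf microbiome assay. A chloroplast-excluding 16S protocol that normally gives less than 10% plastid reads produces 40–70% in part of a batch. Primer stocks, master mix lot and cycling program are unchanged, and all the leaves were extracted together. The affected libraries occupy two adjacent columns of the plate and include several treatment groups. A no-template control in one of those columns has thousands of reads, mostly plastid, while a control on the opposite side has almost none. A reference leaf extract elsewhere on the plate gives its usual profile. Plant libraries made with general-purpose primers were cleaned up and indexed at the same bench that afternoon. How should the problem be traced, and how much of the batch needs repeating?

The likeliest cause is carryover from the general-purpose plant libraries. Failed chloroplast exclusion cannot put thousands of plastid reads into a no-template control, and the two-column pattern suggests a multichannel, splash or indexing error.

Start with the untrimmed reads. Check which primers begin the plastid sequences and which region they cover, then compare their variants with the other libraries.

- General-purpose primers indicate foreign amplicons, probably introduced during cleanup or indexing, where shared tails let them amplify. Stored first-round products may still be clean.
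- If both sets were sequenced together, duplicated index pairs could look identical. Compare the sample sheets and indexing records, especially any index unique to those columns. A recording error may need only fresh demultiplexing, but true duplicates need new indexes.
- Your own primers on the plastid reads suggest contamination before or during the first PCR. Replace the working reagents and clean the setup area.

If the reads are inconclusive, re-amplify and sequence three or four affected extracts alongside two unaffected ones, the reference and fresh blanks. Normal profiles clear the extracts. Re-extract only if the problem persists with clean PCR blanks, or the extraction blank is contaminated.

I would repeat both columns in full from the original DNA, 16 wells on a 96-well plate, including those that look acceptable. Use fresh index and bead aliquots, put a blank in each column, and include the reference and a few good samples to check agreement between runs. Simply filtering out plastid reads is unsafe because the other libraries would have brought bacterial sequences too.

Keep the rest if it shows the usual plastid fraction and no foreign primers or variants above background, checking the bordering columns most closely. Repeat the whole plate only if those signatures are scattered across it. Before restarting, clean the bench with fresh 10% bleach followed by water, decontaminate the multichannel, and arrange to handle the two library types separately.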